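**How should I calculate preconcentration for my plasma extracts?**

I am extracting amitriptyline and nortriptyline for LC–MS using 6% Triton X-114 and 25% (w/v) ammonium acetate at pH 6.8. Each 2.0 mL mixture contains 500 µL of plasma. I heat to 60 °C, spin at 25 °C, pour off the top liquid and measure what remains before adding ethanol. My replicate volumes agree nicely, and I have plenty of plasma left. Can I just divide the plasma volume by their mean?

**Accepted answer**

Not yet, because what remains may include salt solution. At 20–30% ammonium acetate, this mixture can separate into three layers, with aqueous liquid both above and below the surfactant. Pouring removes only the top one. The bottom one inflates your volume, dilutes the drugs and carries salt into the LC–MS. Every tube can retain a similar amount, so agreement between replicates will not expose it.

Prepare fresh tubes and work as follows.

1. Hold a spun pilot tube up to the light, count the layers and find the viscous one.
2. Decant the top layer, keeping it and recording its volume as Vupper.
3. **If there were three layers, slide a microsyringe needle to the very bottom and slowly draw out the lower aqueous liquid.** Stop before the viscous phase enters the needle. Record this volume as Vlower.
4. Spin again to check for leftover aqueous liquid.
5. Only now measure the surfactant volume, Vs, and add ethanol.

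Your theoretical preconcentration on a plasma basis is 500 µL/Vs, which you then divide by the ethanol dilution factor. Your phase ratio is Vs/(Vupper + Vlower).

Decanting alone understates preconcentration by a factor of 1 + Vlower/Vs. If the trapped liquid were as large as the extract, you would report half the true value. There is no established lower volume to subtract, so you need to measure your own.

Assay both removed layers for lost drug, obtain recovery from spikes added before and after extraction, and evaluate matrix effects separately.

You could also try 10% salt, which should give two layers and let you simply decant, at a modest cost in recovery. Your drugs are basic, so raise the pH to about 10 before reaching for more salt. Evidence on layer order is limited, and the changeover between 10% and 20% is not pinned down, so inspect another pilot whenever you alter the conditions.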